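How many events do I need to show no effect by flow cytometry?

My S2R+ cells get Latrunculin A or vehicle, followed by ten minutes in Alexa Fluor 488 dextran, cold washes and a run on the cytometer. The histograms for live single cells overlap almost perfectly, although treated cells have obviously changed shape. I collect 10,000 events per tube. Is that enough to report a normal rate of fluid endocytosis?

Most people would collect more events, but that only measures net accumulation more precisely. S2R+ cells can lose roughly 40% of internalized dextran in five minutes. Latrunculin slows this release while also cutting entry by half or more, so the histograms can coincide by ten minutes.

Pulse each tube for just one minute and stop it with ice-cold washes. If cells are dim, raise the dextran concentration and keep the pulse short. Before reporting a null, also preload untreated cells, wash, and compare dextran loss in drug and vehicle over the first five minutes.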